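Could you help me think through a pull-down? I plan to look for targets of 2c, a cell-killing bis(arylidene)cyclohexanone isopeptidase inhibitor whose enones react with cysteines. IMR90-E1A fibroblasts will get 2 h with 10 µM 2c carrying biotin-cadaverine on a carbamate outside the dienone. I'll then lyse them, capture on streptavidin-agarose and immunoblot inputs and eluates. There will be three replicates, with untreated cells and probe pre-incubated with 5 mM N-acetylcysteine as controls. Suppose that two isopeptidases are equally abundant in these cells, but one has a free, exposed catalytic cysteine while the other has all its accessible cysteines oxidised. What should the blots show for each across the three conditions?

I start from the chemistry: the enone needs a thiolate, which a free catalytic cysteine supplies and a disulfide or sulfinic acid does not. Could the tag spoil that? It may alter uptake and killing, but it leaves the dienone intact, and it would have to nearly abolish labelling at 10 µM over 2 h to erase the contrast. Biotin-cadaverine itself is a transglutaminase substrate, but here its amine is tied up in a fairly stable carbamate, so I expect little labelling by that route.

Next I wonder about the lysis buffer. DTT or mercaptoethanol could revive a reversibly oxidised enzyme and expose it to leftover probe. However, washing and lysis dilute the probe greatly, and the same reductant would scavenge it, so a substantial false band is unlikely.

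My last concern is that thiol additions to these enones can reverse, especially with heat, alkali or competing thiols. Cold, prompt capture near neutral pH should preserve enough adduct, and I would omit reductant and add N-ethylmaleimide at lysis to prevent probe transfer. Reversal during boiling simply releases the protein into the eluate, which is harmless when I blot with antibodies against the enzymes. The N-acetylcysteine adduct can also reverse, but a 500-fold excess should keep free probe low if it is neutralised and remains in the medium.

I therefore expect both isopeptidases in the inputs, each essentially unchanged across the three conditions. The enzyme with the free cysteine should give a clear eluate band with probe, none from untreated cells, and a faint or absent band with N-acetylcysteine-treated probe. The oxidised enzyme should stay at background in all three eluates. Its absence would reflect its cysteines being unavailable in these cells, and would not exclude it as a target when reduced.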